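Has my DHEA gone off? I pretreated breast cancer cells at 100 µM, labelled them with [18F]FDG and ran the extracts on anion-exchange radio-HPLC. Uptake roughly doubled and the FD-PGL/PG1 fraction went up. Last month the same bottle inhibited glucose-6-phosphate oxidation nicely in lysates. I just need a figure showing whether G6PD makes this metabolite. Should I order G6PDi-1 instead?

The usual move is to switch to a more selective inhibitor, but that still assumes activity against glucose-6-phosphate predicts what happens to FDG. Perfectly good DHEA can raise uptake and FD-PGL/PG1, and so can G6PDi-1. Possible reasons include substrate-dependent drug effects, extra substrate supply and slower product clearance.

Build your figure around knockdowns. Losing G6PD can sharply reduce the very metabolite those drugs increase, while losing H6PD makes little difference. Target each in its own dishes, verify both proteins by western blot after about 72 hours, and label for one hour in 1 g/L glucose. Integrate lactone and acid together, divide by all peak areas combined, and plot that fraction beside the amount (fraction × uptake per cell). Claim G6PD only if its knockdown brings the peak down.

To check the bottle, compare DHEA with vehicle in lysates containing 0.6 mM NADP+ and 30 mM of either glucose-6-phosphate or FDG-6-phosphate. It may inhibit the first reaction yet weakly promote the second.

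Not every lab gets the same answer, so confirm this in your cells.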